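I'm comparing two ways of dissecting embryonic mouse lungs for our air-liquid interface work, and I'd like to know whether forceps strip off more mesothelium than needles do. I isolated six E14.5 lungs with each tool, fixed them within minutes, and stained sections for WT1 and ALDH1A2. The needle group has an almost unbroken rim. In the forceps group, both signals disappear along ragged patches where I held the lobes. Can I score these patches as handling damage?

The usual approach is to read gaps in the stained rim as damage, and its flaw is that staining can change without any injury. That matters in E12.5 lungs kept for roughly a week at an air-liquid interface. Even untreated explants can then show unreliable WT1, ALDH1A2 and KDR, while EMCN, POSTN, ACTA2 and TAGLN hold up.

Your lungs were fixed within minutes, however, so that concern does not apply. The continuous rim in the needle group also confirms that the antibodies work. Go ahead and score the patches as damage.

Have someone hide the group labels, then choose evenly spaced sections through each lung. Measure the total outer perimeter and the length lacking both markers, using the nuclear counterstain to confirm that the surface layer is disrupted. Exclude obvious knife marks by the same rule in both groups. Divide summed gap length by summed perimeter to obtain one damaged fraction per lung. Report the difference between tools with a confidence interval, and adopt the gentler technique.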